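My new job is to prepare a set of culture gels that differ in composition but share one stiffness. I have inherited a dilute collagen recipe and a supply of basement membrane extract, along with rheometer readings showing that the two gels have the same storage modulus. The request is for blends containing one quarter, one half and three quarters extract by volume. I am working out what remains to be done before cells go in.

I cannot carry the matching readings over to the blends. Mixing dilutes both networks, stiffness drops faster than concentration, and the collagen loses connections. Together these effects should outweigh any reinforcement from filled pores. I expect the quarter-extract gel to hold its modulus and the other two to be softer than either ingredient. That pattern has limited support, so I will measure each blend in triplicate. If any soften, I will fix the final collagen concentration using a stronger stock, then measure again, since those gels could be stiffer.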